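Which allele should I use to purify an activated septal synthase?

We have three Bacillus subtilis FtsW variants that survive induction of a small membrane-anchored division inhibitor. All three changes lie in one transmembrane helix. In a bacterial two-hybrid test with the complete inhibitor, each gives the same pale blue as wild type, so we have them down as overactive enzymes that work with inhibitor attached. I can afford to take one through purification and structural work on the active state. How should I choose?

Most people would pick the most resistant allele, expecting it to be the most active. That could leave you purifying an ordinary enzyme with a damaged docking site. Changes in a transmembrane helix can stop an inhibitor from reaching the septum while full-length two-hybrid colour looks the same. Settle this before choosing, giving priority to steps 1 and 3.

1. Install each allele at the native locus, leaving no wild-type FtsW to recruit inhibitor. Image fluorescent inhibitor with a separate division marker, and divide inhibitor-positive rings by all marked rings. Diffuse inhibitor beside intact rings means recruitment has failed, provided a blot shows intact fusion at similar levels. If it degrades quickly, delete the responsible protease in every strain.

2. Use truncations and swaps with a protein of similar topology to find a stable piece that reaches wild-type septa. Score growth inhibition separately, and choose by localization, even if faint. If no piece localizes alone, the segment tests do not apply.

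3. Rerun the two-hybrid with that piece against wild type and all three variants, keeping the complete inhibitor alongside.

4. Co-immunoprecipitate the piece with FtsW from Bacillus, normalizing recovery to wild type across biological replicates.

5. Check that depleting FtsW removes localization while depleting another complex member does not. Changes on the inhibitor's proposed contact face should remove both localization and inhibition. A predicted structure is only supporting evidence.

6. Measure cell length without inhibitor, since hyperactive division mutants are usually short.

Lost recruitment, weaker segment binding and normal length point to a docking defect, giving you no reason to purify that allele as an activated enzyme. An allele that keeps recruiting or shortens cells deserves activity tests. Nobody knows how often full-length assays mislead, as the evidence is narrow, so let your own images guide the choice.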